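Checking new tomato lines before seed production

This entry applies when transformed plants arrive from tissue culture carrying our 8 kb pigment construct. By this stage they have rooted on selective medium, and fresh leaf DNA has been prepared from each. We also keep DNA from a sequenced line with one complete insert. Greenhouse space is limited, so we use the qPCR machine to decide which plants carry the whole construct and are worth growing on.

1. Cover the entire insert with overlapping amplicons of 1–2 kb, each with a hydrolysis probe. This is the decisive step. Inserts can break in many places, and an assay responds only when its own stretch is interrupted. The customary 100-base target in the pigment gene will pass a plant that has lost the promoter. Include regions where you do not expect damage.

2. Place a reference amplicon of comparable size in the selectable marker. Selection usually ensures that the marker is retained, and matching sizes keeps sheared DNA from imitating truncation.

3. Check the DNA on a gel and re-extract degraded samples, because long products need long templates. Include untransformed tomato DNA to show that no assay detects a native gene.

4. Run each assay in separate wells with its own dilution series. Lengthen the extension step and verify efficiency, since long targets often amplify unequally.

5. Divide the copies of each tile by the copies of the marker, and record the minimum. Ratios of 1, 1, 1, 1 and 0 average to 0.8, which disguises a region that is intact in no copy.

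6. Set the pass mark from repeated extractions of the sequenced line. A minimum above 0.9 provisionally suggests complete inserts, 0.1–0.9 suggests that some copies are disrupted, and below 0.1 suggests that nearly all are. These limits are borrowed from viral integration testing and are not established for tomato. Relax the upper one if the complete line falls below it.

7. Estimate inserts per diploid cell as twice the marker count divided by the count of a single-copy tomato gene. Flag passing plants with many inserts, because one damaged copy among numerous good ones barely shifts a ratio.

8. Sequence the lines you intend to keep, along with a few rejects to check that their breaks match the low tiles. A small internal deletion that spares both primers and the probe can pass this screen.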